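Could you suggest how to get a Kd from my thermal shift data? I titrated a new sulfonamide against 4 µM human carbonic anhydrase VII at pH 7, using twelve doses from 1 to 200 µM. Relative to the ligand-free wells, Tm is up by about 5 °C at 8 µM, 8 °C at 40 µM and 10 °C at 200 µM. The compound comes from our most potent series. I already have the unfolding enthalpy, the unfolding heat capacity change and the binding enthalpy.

The usual approach is to fit every dose to an equilibrium model, which understates affinity if Tm stops rising at one ligand equivalent. Reversible picomolar binders can do that, possibly because they dissociate too slowly during heating, and their fits are then anchored at the first saturated point. Your Tm, however, keeps climbing from two to fifty equivalents, as equilibrium predicts. Go ahead with the ordinary fit.

Working in kelvin and molar units, fit all twelve doses to:

Lt = (Ku − 1)[Kd(Tm) + Pt/(2Ku)]

Lt is total ligand, Pt is total active protein, and Ku = exp(−ΔGu/RTm), where:

ΔGu = ΔHu(1 − Tm/T₀) + ΔCp[Tm − T₀ − Tm ln(Tm/T₀)]

Take T₀ from the ligand-free wells, and fix ΔHu and ΔCp at your unfolding values. Your binding enthalpy, ΔHb, links each melt to the reporting temperature, Tr:

Kd(Tm) = Kd(Tr) exp[(ΔHb/R)(1/Tm − 1/Tr)]

Adjust only Kd(Tr), inspect the residuals, and report it as the observed constant at pH 7, with roughly twofold uncertainty.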